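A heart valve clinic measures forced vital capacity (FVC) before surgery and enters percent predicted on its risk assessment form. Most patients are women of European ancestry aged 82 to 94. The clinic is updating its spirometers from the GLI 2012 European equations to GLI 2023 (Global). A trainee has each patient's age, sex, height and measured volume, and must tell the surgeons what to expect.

**These women are all over 78. Why does that matter?**
At average height, GLI 2023 predicted FVC exceeds every 2012 group's after about 78 in women and 91 in men.

**Shouldn't a pooled prediction lie between the groups?**
Refitting removes that guarantee. Each group received one weight per sex across all ages, leaving Europeans dominant among the oldest. The curve probably absorbed that changing mix, although this is unconfirmed.

**What should the surgeons expect?**
Percent predicted will generally fall. Calculate each patient's new value as old percentage × old prediction / new prediction.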